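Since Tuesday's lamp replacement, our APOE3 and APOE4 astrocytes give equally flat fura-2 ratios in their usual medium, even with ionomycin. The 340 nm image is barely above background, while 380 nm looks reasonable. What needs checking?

The new lamp is probably delivering too little 340 nm light. Check its part number and spectrum against the old one first, because some xenon lamps have UV-blocking windows or coatings that cut 340 nm much more than 380 nm. If so, you need the UV-transmitting version.

If the lamp is correct, realign it and refocus the collector following the manual, optimizing the 340 nm signal. Next, check that the light guide is fully seated, no heat or UV filter has been moved into the path, and the objective and exposure settings are unchanged. Let the lamp cool before opening the housing and wear face protection, as xenon bulbs can burst.

The quickest test is cell-free: image about 1 µM fura-2 salt (not the AM ester) in 1 mM calcium and in calcium-free EGTA buffer. Calcium should raise the 340 nm signal and lower the 380 nm signal. If 340 stays near background, the fault is optical, so refit the old lamp if serviceable, or call the supplier.

Also inspect your raw 380 nm traces. A fall with ionomycin means the cells are responding. If that is flat too, retest with fresh 5 µM ionomycin in calcium-containing HEPES saline, since serum and albumin bind it.

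Exclude the recordings since Tuesday from your genotype comparison, and recalibrate after the repair.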